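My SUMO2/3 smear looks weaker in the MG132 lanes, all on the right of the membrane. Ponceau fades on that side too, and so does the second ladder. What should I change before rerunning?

Fix the transfer first. Ponceau and the second ladder fade together, so the right side of the membrane probably received less protein. Neither MG132 nor underloaded lysate would weaken the ladder, assuming you loaded equal volumes of it.

The likeliest cause is uneven contact in the sandwich. Replace flattened sponges, use fresh filter paper of the correct thickness, and check that the cassette closes firmly without bowing. Roll out each layer. For wet transfer, make sure buffer covers the whole gel and the electrode wires are intact. For semi-dry, clean the plates, centre the evenly soaked stack and seat the lid level. Incomplete membrane wetting is the other possibility, so if you use PVDF, immerse it in methanol for 30 seconds and equilibrate it in buffer for five minutes.

If you still have the gel, stain it with Coomassie. More protein remaining on the right confirms poor transfer. If the fade returns with a fresh stack, borrow another cassette or transfer unit.

Rerun the same lysates with control and MG132 lanes alternating and a ladder at each end. For large SUMO conjugates, I would use a gradient gel and wet transfer overnight at 30 V in the cold, in Tris-glycine with 10% methanol. Check that Ponceau is even before blocking, then normalise each smear to total protein. MG132 usually increases SUMO2/3 conjugates, so the result may well reverse.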